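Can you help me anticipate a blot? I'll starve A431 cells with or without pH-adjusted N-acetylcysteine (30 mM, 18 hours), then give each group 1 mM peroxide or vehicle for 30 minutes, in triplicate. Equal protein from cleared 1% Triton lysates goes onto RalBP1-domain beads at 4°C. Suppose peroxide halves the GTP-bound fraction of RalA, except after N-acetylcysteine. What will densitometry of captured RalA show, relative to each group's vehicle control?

RalBP1 beads capture GTP-bound RalA, so each band reflects both the active fraction and the total RalA in the lysate. Could a change in abundance distort your ratios? Peroxide would have to remove a sizeable share of RalA from the soluble pool within 30 minutes, which is unlikely for a Triton-extractable protein that turns over across many hours. Eighteen hours of N-acetylcysteine is long enough to shift expression, but that group's peroxide and vehicle dishes share the pretreatment, so any shift cancels when you divide one by the other.

The densitometry should therefore follow the GTP-bound fraction. Without N-acetylcysteine, peroxide will give a band at roughly 0.5 of its vehicle control. With N-acetylcysteine, it will give roughly 1.0 of its own control. With exposures in the linear range, expect some scatter among triplicates, but a visible twofold drop in the first pair and essentially matching bands in the second.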